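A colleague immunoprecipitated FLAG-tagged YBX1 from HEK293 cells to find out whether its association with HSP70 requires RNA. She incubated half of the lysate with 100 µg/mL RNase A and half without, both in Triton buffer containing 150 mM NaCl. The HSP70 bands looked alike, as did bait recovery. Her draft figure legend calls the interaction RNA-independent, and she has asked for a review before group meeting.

Repeat the digestion at 150, 450 and 600 mM NaCl, each with its own no-RNase control, before keeping that legend. Compact mRNA-protein particles can shield their RNA at 150 mM, so an RNA bridge could have produced this same blot. Normalize HSP70 to YBX1 and compare treated with untreated lanes, favoring the highest salt at which the control keeps HSP70. Release that needs both salt and enzyme indicates protected RNA. Persistence throughout supports a protein-mediated association, while loss from the control leaves the question open at that concentration.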